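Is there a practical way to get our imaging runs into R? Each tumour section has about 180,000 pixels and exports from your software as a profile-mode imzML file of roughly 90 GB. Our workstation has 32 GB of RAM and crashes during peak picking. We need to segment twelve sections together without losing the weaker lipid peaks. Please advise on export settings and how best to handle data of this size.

Yes, export centroided imzML and use Cardinal, which leaves spectra on disk.

1. Choose processed mode, 32-bit intensities, tissue pixels only and your lipid range, typically m/z 400 to 1200.
2. Pick peaks at a signal-to-noise ratio around 3, without a peak count limit. Check known weak lipids against one small profile export.
3. Align all sections to one peak list. Keep peaks present in about 0.5% of any section's pixels, so localized lipids survive.
4. Normalize, fit PCA and k-means on 10,000 pixels per section pooled together, then assign the rest section by section. Loading everything at 1,000 peaks would take 17 GB before R makes copies.

If centroiding loses weak peaks, pick from regional mean spectra and extract those masses from the profile files, using an SSD, small chunks and one worker.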